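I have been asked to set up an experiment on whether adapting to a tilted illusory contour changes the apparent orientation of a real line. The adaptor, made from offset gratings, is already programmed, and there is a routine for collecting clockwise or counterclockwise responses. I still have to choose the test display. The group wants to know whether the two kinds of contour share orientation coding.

My first thought is a bar on gray. But observers will have been staring at a field of lines, and removing those can weaken the aftereffect even with mean luminance unchanged. A null would leave our question open.

So I will put a black bar on the adaptor's own texture, keeping line orientation, width, spacing, luminances and aperture. The lines will run unbroken, halfway between the old positions, leaving no illusory edge.

Crossings might matter, so I also need lines that stop short of the bar with ragged ends. Plain gray and jittered short orthogonal lines will be my mismatches, at equal mean luminance, with total length equated between the short-line displays.

Every background gets an unadapted baseline. After counterbalanced blocks, I will fit P(clockwise) = 1/(1 + exp(−a(x − b))) against orientation x and take adapted minus baseline b. The key comparison is matched versus mismatched within each person, with bar-to-bar adaptation for scale. A lower a would flag harder judgments.

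Support for this background effect is thin, so I will pilot that comparison first.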